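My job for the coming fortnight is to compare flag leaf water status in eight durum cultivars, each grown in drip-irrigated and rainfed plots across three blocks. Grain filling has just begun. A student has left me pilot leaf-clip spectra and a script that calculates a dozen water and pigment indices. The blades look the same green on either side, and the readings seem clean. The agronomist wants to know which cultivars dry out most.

Nothing in the pilot files says which face met the sensor. In durum, the lower face reflects more at roughly 750–1170 nm and less at 1500–1740 nm. Both shifts raise the reflectance index (R860 − R1600)/(R860 + R1600), so that face looks wetter. Yet the upper face is darker in the strong water bands near 1400 and 1900 nm. Water absorbs only moderately at 1600 nm, leaving room for structure and dry matter to interfere. Orientation could outweigh irrigation, and pigment indices can read higher underneath too.

First, I will scan both faces of the same leaves in every plot and label them separately.

Next, I will plot mean lower-minus-upper reflectance against wavelength and predict each index's bias from its bands.

Then I will model each index with face, regime and their interaction, including cultivar and block, with plot and leaf as random effects. I cannot assume a single offset, because the near-infrared gap may fade in rainfed plants while the shortwave gaps remain.

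I want measures that respond to regime and ignore face. My first candidate is equivalent water thickness, fitted with the PROSPECT leaf model. Normalizing an index guarantees nothing. The 1600 nm indices should be useful on one fixed face, whereas I expect little from 970 nm on single leaves.

For routine scans, I will pick the upper face if we need agreement with canopy indices. If yield prediction becomes the aim, the lower face may serve better, and canopy spectra better still.

Finally, I will weigh a subset fresh and dry and calculate (fresh mass − dry mass)/area. Each leaf has one bulk water content, so a consistent face gap is estimation bias. This check matters because these patterns have narrow support, with inferred mechanisms and no confirmation by weighing.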